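A preparation step can manufacture molecules that are then counted as part of the sample. In some RNA sequencing libraries, the primer that starts copying ends up in byproducts resembling real RNA tags, possibly because the enzyme copies the primer too. An ingredient added for one purpose has entered a second reaction.

Exercise.

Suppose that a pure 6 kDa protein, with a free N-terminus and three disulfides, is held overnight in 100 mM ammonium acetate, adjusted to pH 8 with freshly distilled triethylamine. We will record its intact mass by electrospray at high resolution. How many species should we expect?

Solution. Like the primer, the base is an added helper that may leave products of its own. These would resemble natural variants, making the protein seem less uniform than it is. The match is loose, since here an impurity reacts, so the remedy targets that impurity.

Triethylamine can carry acetaldehyde despite distillation, and this adds 26.016 Da to peptide N-termini. Expect the parent and possibly a +26 satellite, although for a folded protein in dilute base this is only a suspicion. Compare portions with no triethylamine, with untreated reagent, and with reagent left for 20 minutes at room temperature with 7–9 mol% n-propylamine, which consumes the aldehyde. An adduct should appear only with untreated reagent. If it does, pretreat routinely.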